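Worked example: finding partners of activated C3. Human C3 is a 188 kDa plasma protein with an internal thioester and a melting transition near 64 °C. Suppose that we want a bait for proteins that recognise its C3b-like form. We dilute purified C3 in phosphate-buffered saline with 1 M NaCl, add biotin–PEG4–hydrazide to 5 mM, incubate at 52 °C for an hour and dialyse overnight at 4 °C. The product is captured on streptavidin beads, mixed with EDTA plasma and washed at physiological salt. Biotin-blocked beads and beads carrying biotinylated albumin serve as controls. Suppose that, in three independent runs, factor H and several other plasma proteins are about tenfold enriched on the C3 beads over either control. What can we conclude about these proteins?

Let's start with what ends up on the beads. Hydrazide attacks the C3 thioester, leaving biotin at that site, and opening the thioester lets the protein relax into a C3b-like shape. Warming helps the reagent reach this buried bond.

Could we have unfolded the protein instead? An hour allows some irreversible damage below the melting transition, but we are 12 °C below it, and NaCl is not a strong denaturant. For damage to explain the result, unfolded material would have to supply most of the binding. Factor H argues against that, since it recognises a surface spread across several folded domains of C3b. A damaged minority could contribute a sticky hit, but wholesale denaturation is unlikely.

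Next we follow the bait into plasma. EDTA blocks convertase assembly and the magnesium-dependent binding of factor B, so missing factor B would mean little. It does not stop factor I, which can work with factor H to clip the bait to an iC3b-like form. How much depends on incubation time and temperature, and a reducing gel of the recovered bait would show it. This affects which activated form a partner prefers, while leaving its association with C3 intact.

So we can conclude that these proteins are good candidate partners of activated, C3b-like C3 or its processed form, with factor H serving as the expected positive control. Tenfold enrichment over both controls makes binding to beads or biotin a poor explanation. Some may ride along on other partners, and claiming direct binding or preference over native C3 would take a comparison using purified proteins.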